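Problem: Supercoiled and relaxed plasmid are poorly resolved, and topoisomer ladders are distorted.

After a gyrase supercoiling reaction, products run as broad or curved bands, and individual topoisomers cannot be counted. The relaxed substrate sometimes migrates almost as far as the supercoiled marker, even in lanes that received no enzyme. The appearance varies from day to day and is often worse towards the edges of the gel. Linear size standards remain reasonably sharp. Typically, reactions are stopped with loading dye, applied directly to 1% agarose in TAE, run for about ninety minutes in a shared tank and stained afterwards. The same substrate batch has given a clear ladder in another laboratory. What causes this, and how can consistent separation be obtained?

The likeliest cause is ethidium bromide or another intercalating stain in the shared tank, tray or comb. Traces make relaxed, closed circles positively supercoiled, so they run fast even without enzyme, while linear DNA is barely affected. Uneven contamination also explains the variation between days and lanes.

In order of likelihood, the causes and fixes are:

1. Intercalator is reaching the DNA. Use a dedicated tank, tray, comb and flask, or wash them thoroughly with detergent and rinse well. Make fresh buffer, and check that neither the agarose nor the loading dye contains stain.
2. The gel is running too fast or unevenly, which curves bands and merges topoisomers. Run a level, evenly submerged 1% gel at about 2 V/cm for 12 to 16 hours, or 3 to 4 V/cm for four hours. Recirculate TAE on long runs and avoid the outer lanes.
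3. Bound protein and salt are broadening the bands, although protein cannot explain the enzyme-free lanes. Stop with an equal volume of 40% sucrose, 100 mM Tris pH 8, 10 mM EDTA and bromophenol blue. Vortex with chloroform/isoamyl alcohol (24:1), spin, and load the blue upper phase.

To tell these apart, run 300 to 500 ng each of untreated relaxed and supercoiled plasmid in the shared tank and in a clean one, using identical settings. A ladder restored only in the clean tank confirms contamination, while curvature in both points to running conditions. Include extracted and unextracted reactions to test the third cause. Imaging the shared-tank gel before staining is also useful, since visible DNA proves stain is present, although a blank image does not exclude it.

Stain afterwards in a separate box with 0.5 to 1 µg/mL ethidium bromide for 20 minutes, then destain in water. If the substrate still runs fast in clean equipment, try a fresh aliquot or relax some with topoisomerase I, and keep it on every gel as a control.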